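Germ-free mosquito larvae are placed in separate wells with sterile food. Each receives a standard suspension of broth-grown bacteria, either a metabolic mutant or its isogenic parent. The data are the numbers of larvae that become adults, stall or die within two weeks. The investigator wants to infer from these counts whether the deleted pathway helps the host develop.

Consider where a larva's bacterial nutrients come from. As a working model, write supply as S = cN + P, where N is the inoculum, c is the ready-made nutrient per cell, and P is what the bacteria subsequently make from the diet. Deleting a useful pathway lowers P. Adult yield levels off once S meets the larva's needs.

If cN alone nearly meets those needs, mutant and parent look alike, however many larvae are scored. Exposing P therefore requires shrinking N. Dropping from 10⁸ to 10³ CFU/mL cuts cN a hundred-thousandfold.

So test both washed strains at both doses together, with equal food, plated dose checks and uninoculated controls. Raise the low dose only if the parent fails there. Fit the binomial model adult ~ strain * dose + (1 | replicate), with corrected comparisons within doses.

P also falls when bacteria are simply scarce, so count them in the water over time and in fourth instars. Only a deficit with parent-like counts points to metabolism, and complementation should confirm it.

This mechanism is inferred, with support from just one pathway, host and diet. A dose series would locate your own threshold.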